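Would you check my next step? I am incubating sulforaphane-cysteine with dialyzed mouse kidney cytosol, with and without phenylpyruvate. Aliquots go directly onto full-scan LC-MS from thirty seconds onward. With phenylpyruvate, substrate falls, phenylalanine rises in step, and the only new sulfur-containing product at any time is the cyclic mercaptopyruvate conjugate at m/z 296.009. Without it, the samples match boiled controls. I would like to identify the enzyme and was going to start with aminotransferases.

Go ahead with aminotransferases. This product is ambiguous when it is known only from purified material, because a nitrogen-retaining amino analogue, at m/z 295.025, can turn into it during cleanup. Your aliquots undergo no cleanup, and your earliest full scans show no such compound. The phenylpyruvate requirement and matching rise in phenylalanine are just what amino transfer predicts.

1. Choose a protein concentration and incubation time over which product formation is linear.
2. Test inhibition by aminooxyacetate, which should suppress a pyridoxal phosphate enzyme. Preincubate it with the cytosol before adding the keto acid.
3. Fractionate the cytosol by ion exchange, assay the fractions with phenylpyruvate, and use proteomics to find aminotransferases that track with activity. Glutamine transaminase K is a sensible candidate because it accepts various cysteine conjugates.
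4. Express the best candidates and assay them beside empty-vector and no-acceptor controls, measuring both the cyclic product and phenylalanine.
5. Determine kinetics for the active proteins, then immunodeplete the leading one to learn how much of the cytosolic activity it accounts for.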